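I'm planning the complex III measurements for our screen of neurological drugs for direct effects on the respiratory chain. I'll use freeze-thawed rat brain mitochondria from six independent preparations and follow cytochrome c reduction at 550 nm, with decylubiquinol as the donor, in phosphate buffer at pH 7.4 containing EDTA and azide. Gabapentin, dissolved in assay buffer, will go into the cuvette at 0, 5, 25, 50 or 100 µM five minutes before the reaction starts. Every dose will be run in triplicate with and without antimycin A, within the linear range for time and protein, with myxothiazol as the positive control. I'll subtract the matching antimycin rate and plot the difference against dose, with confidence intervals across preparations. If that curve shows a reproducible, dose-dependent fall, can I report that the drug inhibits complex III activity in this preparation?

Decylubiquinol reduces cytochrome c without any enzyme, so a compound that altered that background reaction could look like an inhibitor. Is gabapentin that kind of compound? It would need to react with the quinol or cytochrome c, or shuttle electrons between them. With a drug that did, even a blank at every dose might not protect you, because a side reaction competing for substrates can contribute more when the enzyme is blocked than when it is running.

Gabapentin has only an amine and a carboxylate on a saturated carbon skeleton. There is no phenol, thiol or quinone to support such chemistry, so I would expect the background to be the same across your doses. It is also very soluble, and at 100 µM it should neither sequester the donor nor shift the buffer's pH.

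The rest of the design supports a direct reading, with azide limiting reoxidation, rates in the linear range, a positive control and intervals across independent preparations. So yes, use the subtraction as planned, and report a reproducible, dose-dependent fall as inhibition of complex III activity in freeze-thawed rat brain mitochondria.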